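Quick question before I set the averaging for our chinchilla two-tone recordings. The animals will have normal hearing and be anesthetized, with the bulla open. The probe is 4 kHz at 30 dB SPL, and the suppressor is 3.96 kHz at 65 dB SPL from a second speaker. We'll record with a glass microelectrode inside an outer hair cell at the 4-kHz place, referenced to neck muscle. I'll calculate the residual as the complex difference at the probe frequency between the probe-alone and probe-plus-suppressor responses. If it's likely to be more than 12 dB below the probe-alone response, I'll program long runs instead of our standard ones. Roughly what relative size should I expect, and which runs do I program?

The size of your residual depends on how much of the probe response the suppressor removes. Complete suppression leaves a difference equal to the whole probe-alone response. For the residual to fall 12 dB below that, the response must change by only a quarter, which is about 2.5 dB of suppression with no phase shift.

At the 4-kHz place in a healthy chinchilla, a 30 dB probe receives nearly full cochlear amplification. Your suppressor is only 1% lower in frequency and 35 dB stronger, so it drives the same region well into compression. With growth of roughly 0.3 to 0.5 dB per dB over most of that range, probe gain should fall by something like 15 to 25 dB. That leaves a residual of about 0.8 to 0.95 of the probe-alone amplitude.

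Both recordings pass through the same cell membrane and glass electrode, which attenuate 4 kHz considerably, but that shared filtering largely cancels in the ratio. Both also include extracellular microphonic because the reference is in neck muscle. This could matter if unsuppressed basal cells dominated the signal, as they can at the round window. Inside a cell at its best frequency and at this low level, though, the local receptor potential should dominate, and the neighbours supplying most of the surrounding field are suppressed too.

Apart from suppression, the conditions could differ through drift in the impalement or leakage from the strong tone 40 Hz away. Longer runs would do nothing for drift, and ordinary whole-cycle analysis separates the tones. Separate speakers make acoustic distortion an unlikely contributor. Penetration could cost some cochlear gain, but even a mere 6 dB of suppression would put the residual only 6 dB down.

Program your standard runs. Expect a residual nearly as large as the probe-alone response, about 1 to 2 dB below it. I am confident it will clear your 12 dB criterion in a healthy preparation.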